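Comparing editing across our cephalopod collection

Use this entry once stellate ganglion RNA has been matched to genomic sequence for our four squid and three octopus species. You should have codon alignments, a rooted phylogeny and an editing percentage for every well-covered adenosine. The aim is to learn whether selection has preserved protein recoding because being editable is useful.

A quick analysis that dismisses restorative edits as compensation may discard adaptive sites, since ancestry establishes only that G was once tolerated.

1. Retain sites regardless of ancestry, because either kind could now favour G.
2. Infer ancestral editing from two species besides the target, including a descendant of that ancestor. Requiring editing in the target would conceal replacements.
3. Tally recoding and synonymous sites above 10% (N, S) and below 5% (Nw, Sw). Weak sites provide the assumed A-preferring baseline.
4. Calculate NA = S × Nw/Sw. This is a ceiling on A-preferring strong sites if stronger unwanted editing is eliminated at least as efficiently.
5. Using background nonsynonymous and synonymous A-to-G rates, RN and RS, calculate NA × RN + (N − NA) × RS. This is a minimum because favoured Gs should fix at least neutrally.
6. Compare observed replacements with null simulations, because deficits can occur by chance. A significant deficit supports adaptation without identifying individual sites.
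7. Alter species sampling and the rule in step 2 separately, because laboratories have obtained opposing results.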